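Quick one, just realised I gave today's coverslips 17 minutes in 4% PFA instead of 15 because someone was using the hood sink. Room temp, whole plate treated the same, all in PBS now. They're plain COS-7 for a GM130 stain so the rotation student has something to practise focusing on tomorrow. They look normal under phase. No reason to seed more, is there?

No, there's no need to seed more. Seventeen minutes in 4% PFA at room temperature is well within the usual 10 to 20 minute range, and GM130 should stain just as well.

Keep them covered in PBS at 4°C, with the plate sealed so they don't dry out, then permeabilise and stain as usual. Include DAPI if you can, so the student can find focus on the nuclei before looking for the Golgi beside them.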